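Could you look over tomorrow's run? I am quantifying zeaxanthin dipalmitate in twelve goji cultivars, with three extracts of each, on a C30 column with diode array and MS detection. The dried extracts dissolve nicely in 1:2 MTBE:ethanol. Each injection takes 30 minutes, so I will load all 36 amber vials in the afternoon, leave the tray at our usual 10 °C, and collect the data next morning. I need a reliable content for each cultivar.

Set the tray to 20 °C, and control oxidation with 0.1–0.2% butylated hydroxytoluene instead. At 10 °C this diester can lose roughly a tenth of its signal per hour even with MTBE present, so your later cultivars could look far poorer than they are. Crystallization is the likely cause, though it is unproven, and amber glass cannot stop it. Before committing the batch, inject your richest extract hourly for eighteen hours at 20 °C. Regress area on time and confirm that the hourly percentage drift, 100 × slope / intercept, is near zero.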